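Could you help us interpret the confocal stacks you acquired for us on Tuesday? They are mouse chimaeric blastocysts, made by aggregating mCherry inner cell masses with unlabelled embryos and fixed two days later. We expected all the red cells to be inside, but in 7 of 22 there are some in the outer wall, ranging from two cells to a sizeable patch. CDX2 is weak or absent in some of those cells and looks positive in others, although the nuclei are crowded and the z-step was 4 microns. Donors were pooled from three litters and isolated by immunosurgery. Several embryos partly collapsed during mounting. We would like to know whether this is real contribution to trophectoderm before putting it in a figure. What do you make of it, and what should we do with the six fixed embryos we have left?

The larger CDX2-positive patches are probably real trophectoderm, from early ICMs that can still make it or from trophectoderm surviving immunosurgery. The CDX2-negative cells could be ICM pressed against the wall by collapse, or primitive endoderm. If any donors were late (about E4.5), endoderm facing away from the host can stay on the surface in place of trophectoderm. These stacks alone won't support the claim.

1. Rescore uncollapsed embryos in orthogonal views, requiring flattened red cells within the wall with their own CDX2-positive nuclei.
2. Stain the remaining six with GATA4 and DAPI alongside CDX2, adding phalloidin if channels allow.
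3. Image them in PBS drops on a glass-bottomed dish, sequentially, at 1 micron steps with a 40x water objective.

Expect only about two with outer red cells, so a negative won't settle it. To establish origin, repeat with staged donors, labelling their trophectoderm with fluorescent beads before immunosurgery and checking fresh ICMs for carryover. Place any late ICM's endoderm against the host, using Pdgfra-H2B-GFP to see it.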